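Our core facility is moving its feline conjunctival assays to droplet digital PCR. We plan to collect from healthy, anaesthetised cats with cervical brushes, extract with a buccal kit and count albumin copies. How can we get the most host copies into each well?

Droplets count only DNA that reaches the eluate. That amount is proportional to cells contacted, multiplied by the fractions detached, retained and released. Abrasiveness mainly raises one factor, so it predicts the product poorly. Start with a small, soft flocked swab, which recovers roughly five times more host DNA from healthy feline conjunctiva than a cervical brush. Evidence across products is thin, so randomise the devices to opposite eyes and process them identically. Average ln(swab copies/brush copies) across cats, then exponentiate to obtain your own yield ratio.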